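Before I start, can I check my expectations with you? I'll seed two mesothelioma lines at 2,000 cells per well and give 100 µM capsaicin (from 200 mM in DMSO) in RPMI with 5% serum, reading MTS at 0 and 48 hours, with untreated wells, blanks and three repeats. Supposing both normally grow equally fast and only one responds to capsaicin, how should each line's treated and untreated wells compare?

The one difference between your wells besides capsaicin is DMSO, so could that slow growth by itself? Going from 200 mM to 100 µM is a 2,000-fold dilution, which leaves 0.05%. Cultured lines generally tolerate 0.1% well, and toxicity usually needs something nearer 1%, so it shouldn't noticeably affect a 48-hour comparison.

After blank subtraction, then, treated and untreated wells should match within each line at time zero, and both lines' untreated signals should rise by a similar factor. At 48 hours, the unresponsive line's treated wells should match its untreated wells. The responsive line's treated wells should read clearly lower than its untreated wells, possibly below their starting value if capsaicin kills cells.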